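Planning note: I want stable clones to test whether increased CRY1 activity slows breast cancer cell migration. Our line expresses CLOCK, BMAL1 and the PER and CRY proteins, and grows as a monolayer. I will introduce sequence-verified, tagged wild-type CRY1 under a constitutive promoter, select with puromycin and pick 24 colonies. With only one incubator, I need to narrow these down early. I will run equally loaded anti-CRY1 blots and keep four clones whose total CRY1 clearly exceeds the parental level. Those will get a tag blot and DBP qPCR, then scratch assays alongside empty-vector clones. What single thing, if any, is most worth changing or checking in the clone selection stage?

The step I cannot undo is cutting 24 clones to four, so I need that cut to track CRY1 activity. Sequence errors are already excluded, and a tag that disables the protein should show up in the DBP assay. Four independent clones compared with empty-vector clones give reasonable protection against insertion effects and clonal quirks. Proliferation could affect scratch closure, but that belongs to the later assay.

What concerns me is whether total CRY1 reports what I want. CRY1 represses CLOCK and BMAL1, which help drive the endogenous CRY1 gene, and my line expresses the components of that loop. A working transgene should therefore lower endogenous CRY1. It should also lower the PER proteins, which help protect CRY1 from degradation. A clone could thus have sustained repression of clock targets while its total CRY1 looks much like the parental level. The parental reference may itself vary with time since feeding, and equal loading corrects for neither effect.

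Feedback cannot hide unlimited expression, so very strong expressers should still pass. However, I do not know that I will get four of those, and the rule would favour the most extreme clones while discarding moderate ones with useful activity. A large tag might separate the two proteins on the blot, but scoring their sum would throw that information away. The planned tag blot and DBP qPCR would resolve the ambiguity, except that they currently come after the other clones are gone.

Changing the order need not take much incubator space. A tag blot can replace the first blot directly, and the positive clones can wait in a single multiwell plate while I run the qPCR.

Selecting on total CRY1 carries a real risk of discarding functional clones, so that criterion is the one thing I would change. I would screen all 24 by tag blot, then keep four positives with clearly reduced DBP relative to empty-vector clones, harvested at matched density and time after feeding.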